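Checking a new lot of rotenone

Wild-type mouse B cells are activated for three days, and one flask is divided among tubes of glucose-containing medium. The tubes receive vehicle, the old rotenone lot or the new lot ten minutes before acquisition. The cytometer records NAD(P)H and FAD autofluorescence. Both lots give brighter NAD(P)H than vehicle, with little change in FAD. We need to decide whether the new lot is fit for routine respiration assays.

Use the ordinary reading, in which inhibition raises NAD(P)H and lowers FAD/(NAD(P)H+FAD).

1. Establish how long respiration has been impaired. B cells that activate with a lasting mitochondrial DNA replication defect can keep near-resting NAD(P)H and show a high ratio despite respiring less. That comparison needs resting controls, defined glucose and an oligomycin challenge. Reports of the reversal are mixed, so check it against oxygen consumption if you work with such mutants. These tubes came from one wild-type flask and were treated for ten minutes. They share the same activation history, so vehicle is the right reference.

2. Confirm that medium, temperature, solvent concentration and exposure time matched. Each can shift the signals and masquerade as a difference between lots.

3. Verify that acquisition used 355 nm excitation, with 450/50 for NAD(P)H and 560/40 for FAD, at fixed detector settings. Any stain must leave both channels unaffected, because autofluorescence is faint.

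4. Apply the same live, single-cell gate to every tube. Dead cells and doublets distort intensities.

5. Calculate FAD/(NAD(P)H+FAD) from each tube's medians, and record both signals beside it. This shows which channel moved the ratio.

6. Subtract the vehicle ratio from each treated ratio. Rotenone stops complex I from oxidizing NADH, so a negative difference driven by brighter NAD(P)H is the expected sign of inhibition. Both lots show that pattern here.

7. Compare the two decreases at the same working concentration, using replicate tubes to judge scatter. Accept the new lot for use at that concentration if they agree within the assay's usual variation. If its effect is smaller, prepare a fresh dilution and repeat, since a pipetting error can resemble a weak lot.

8. Log the lot number, concentration and readings so that the next check has a reference.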